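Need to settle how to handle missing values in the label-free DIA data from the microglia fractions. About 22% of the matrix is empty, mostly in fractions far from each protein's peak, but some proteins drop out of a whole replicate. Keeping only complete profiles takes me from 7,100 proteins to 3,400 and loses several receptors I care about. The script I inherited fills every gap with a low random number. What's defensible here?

Keep the incomplete profiles and drop the blanket random fill, which adds noise and invents profiles for absent replicates.

- Filter per replicate, keeping profiles with, say, three consecutive quantified fractions, and require two usable replicates per condition.
- Set off-peak gaps to zero on the linear scale, since they're probably below detection, then normalise each profile to sum to one. Use a fixed low floor if you need logs.
- Interpolate isolated gaps between strong signals in a gradient, and flag them.
- Leave whole-replicate dropouts missing and use the remaining replicates. If they cluster in one replicate, check its run quality.

Compare assignments with your 3,400 complete profiles, both before and after masking their lowest values. Inspect your receptors' peptide traces, and report any that fail the filter as provisional.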